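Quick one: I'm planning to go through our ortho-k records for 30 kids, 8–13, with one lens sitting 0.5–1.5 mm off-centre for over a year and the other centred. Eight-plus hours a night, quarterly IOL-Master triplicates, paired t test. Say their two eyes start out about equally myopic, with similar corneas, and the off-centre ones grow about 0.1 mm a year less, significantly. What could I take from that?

Ortho-k flattens the central cornea and steepens a ring around it, creating myopic defocus that is thought to slow axial growth. An off-centre lens brings part of that ring further over the pupil, so a stronger effect is optically plausible.

Since nobody randomised the decentration, I'd ask whether those eyes were already set to grow more slowly. That would need a consistent difference between partner eyes, and the main candidates, starting myopia and corneal shape, are similar in your scenario. Pairing also matches age, genetics, outdoor time and near work, and wear time is essentially shared. Small leftover differences are unlikely to produce 0.1 mm a year, which is sizeable against the roughly 0.15–0.3 mm typical during ortho-k.

So you can reasonably conclude that, in these children, moderate decentration was associated with slower elongation, and that lens position is the likeliest explanation. Report the mean paired difference and its confidence interval alongside the baseline values. Whether to decentre lenses deliberately is a separate question, involving visual quality and corneal health.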